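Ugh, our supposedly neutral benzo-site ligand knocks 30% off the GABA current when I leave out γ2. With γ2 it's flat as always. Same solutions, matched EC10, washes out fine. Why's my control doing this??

My best bet is that the inhibition is real and comes from a second site, and your ligand may only look neutral. A flat curve shows just the net effect, and without γ2 there's no classical benzo site to offset inhibition elsewhere.

These are the possibilities, in the order I'd suspect them:

- The ligand inhibits both receptors, but potentiation through the benzo site cancels this when γ2 is present. That can look flat across a wide concentration range. Suspect it especially with a 4′ halogen on the pendant phenyl, though the mechanism isn't firmly established and needs testing for your ligand.

- The ligand inhibits only αβ receptors, which have different interfaces and gating, perhaps through the homologous α+/β− interface or a transmembrane site. This is especially plausible at micromolar concentrations. The fix is to use the lowest concentration that saturates the benzo site.

- The compound stock carries a little zinc or another metal. Binary receptors are inhibited by submicromolar zinc while γ2 receptors are largely resistant, which fits your pattern even with identical solutions. A fresh or repurified batch should cure it.

First run a ligand curve (about 1 to 3000 nM) on γ2 receptors with and without 3 µM flumazenil, preapplying both drugs. Compare the flumazenil curve with time-matched GABA plus flumazenil controls, so rundown can't mimic inhibition. A concentration-dependent fall below that baseline, holding up over at least four experiments, supports cancellation.

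If both curves stay flat, check for metal, which takes one afternoon. Repeat the αβ experiment with about 100 µM Ca-EDTA in all solutions, which captures zinc without stripping calcium. Establish a new GABA baseline, since removing background zinc can increase the current. If the inhibition disappears, suspect the stock.

If it persists, run a ligand concentration series on αβ, with a matched vehicle control, and compare the IC50 with its benzo-site affinity. Inhibition through a second site should generally survive flumazenil.

With no cancellation and a hundredfold separation between the sites, just lower the concentration and carry on. If there's cancellation or no clean window, report the inhibition and use flumazenil as your near-neutral control, after checking that it's flat on both receptors.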